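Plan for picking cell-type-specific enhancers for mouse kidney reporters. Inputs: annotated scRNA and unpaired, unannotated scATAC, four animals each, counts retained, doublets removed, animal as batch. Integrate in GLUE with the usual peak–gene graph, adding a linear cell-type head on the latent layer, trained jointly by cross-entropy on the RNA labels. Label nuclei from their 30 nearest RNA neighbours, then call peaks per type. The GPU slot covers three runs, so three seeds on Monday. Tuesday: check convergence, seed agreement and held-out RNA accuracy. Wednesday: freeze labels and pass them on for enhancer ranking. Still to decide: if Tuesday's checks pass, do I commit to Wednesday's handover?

RNA cells and ATAC nuclei will share a latent space, but they reach it through separate encoders under different pressures. Both are shaped by reconstruction, the peak–gene graph and adversarial alignment. Only the RNA cells are also pushed apart by cross-entropy. The head can therefore sharpen or shift RNA clusters along directions that the ATAC encoder follows poorly. Alignment may pull the nuclei along, but matching distributions does not ensure that each nucleus lands beside its own type.

A vote among 30 RNA neighbours is sensitive to exactly this difference. It always returns a label, and a nucleus stranded between tight clusters can receive a unanimous vote from the wrong one. In kidney, the risk is greatest among related populations, such as proximal tubule segments or distal convoluted and connecting tubule. Mixing these would make specific peaks look shared, while swapping them would assign enhancers to the wrong type.

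Other differences are less troubling. Retained counts suit the model's likelihoods, doublet removal limits false intermediates, and animal effects are represented by the batch term.

Tuesday's checks, however, barely touch the asymmetry. Convergence shows that optimisation has settled. Held-out RNA accuracy tests the modality that received supervision. Three seeds share one objective and can agree on the same misplacement. All could pass with incorrect ATAC labels, and the error might surface only after reporters have been built.

The same GPU slot can expose the problem if one run omits the head, leaving two to assess seed agreement. Disagreement between the models would not show which is right, so both label sets need comparing against clusters computed from ATAC alone, using accessibility at established markers such as Slc5a2, Slc12a1, Slc12a3 and Aqp2. That requires no further GPU training.

Wednesday's handover should depend on this comparison as well. If the supervised labels match the chromatin markers at least as well as the plain ones, freeze them. If plain GLUE does better, hand over its labels instead. Where neither resolves a pair of subtypes, pass them on merged.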